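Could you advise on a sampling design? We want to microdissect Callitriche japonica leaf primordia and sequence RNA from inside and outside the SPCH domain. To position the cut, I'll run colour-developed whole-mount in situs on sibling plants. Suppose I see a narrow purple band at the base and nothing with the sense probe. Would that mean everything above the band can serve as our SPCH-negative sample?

No, that sample could contain SPCH-expressing cells and blur your comparison. A basal band is what colour staining gives in these primordia, but tyramide fluorescence with clearing and confocal imaging also detects SPCH apically, overlapping MUTE. Settle the map before cutting.

1. Gather primordia of the size you will dissect. Hybridize them together with one DIG probe, following the fluorescence protocol.
2. At detection, assign portions to routine colour development, longer development and fluorescence, with a sense control for each.
3. Keep the fluorescence recipe complete: mouse anti-DIG, goat anti-mouse, Alexa Fluor 488 tyramide, two days in 1% Calcofluor White in ClearSee, and confocal imaging.
4. Compare the upper limits, accepting only clustered fluorescent granules absent from controls.

Even a region blank by all three should be labelled "SPCH not detected". If the limits coincide, cut by the routine stain. If longer development cleanly recovers the same extra cells, it can guide you. If only fluorescence shows them, plan the dissection from that map and exclude those cells from your comparison sample.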